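An immunologist would naturally assume that equal attractant inside and outside a collagen droplet gives cells no direction to follow. Yet they can still drift outward, possibly because collagen binds some attractant and leaves a faint gradient. Subtracting this control then removes part of the real migration from the result.

Gene-silencing screens have a similar weakness. A control RNA meant to target nothing can lower the reporter signal, perhaps through a chance match to a host gene. Candidates that lower it equally then appear to leave it alone. In both cases, the yardstick already contains some of the effect being measured.

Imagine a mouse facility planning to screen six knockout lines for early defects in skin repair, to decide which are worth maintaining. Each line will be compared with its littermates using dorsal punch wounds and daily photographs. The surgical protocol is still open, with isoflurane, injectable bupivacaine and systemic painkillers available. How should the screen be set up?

Whatever is chosen for surgery becomes part of the yardstick, and could hide a defect by producing something like it. Medicated littermates correspond to the drifting cells and the dimmed reporter. If they heal slowly, a defective line may pass as normal and be dropped.

Bupivacaine injected at the wound can cause just this problem. It can retard early closure for days and wipe out a genotype difference, although every animal gets it and the wounds finish closing on time. Dampened inflammation is one untested explanation. Published experience is mixed, so the facility should check for itself.

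Because mutants would receive the drug too, changing only the controls won't do. Assign both genotypes at random to bupivacaine or saline, with alternative pain relief agreed with veterinary staff for all. Compare the genotype gap under each treatment over days 0–5. No line should be retired for overlapping curves under bupivacaine until it has been compared without it.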